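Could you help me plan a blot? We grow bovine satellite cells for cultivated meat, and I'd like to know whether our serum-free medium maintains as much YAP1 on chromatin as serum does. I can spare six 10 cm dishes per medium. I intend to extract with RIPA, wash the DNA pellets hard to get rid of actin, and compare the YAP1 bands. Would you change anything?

Yes, I would crosslink with DSP before extracting. In cultured human skeletal muscle cells, RIPA strips YAP1 from the DNA pellet, and DSP prevents that. If yours behave alike, your plan could give empty lanes for both media. Neither effect is a given in cattle, so start with the human procedure and leave one dish per medium uncrosslinked as a check.

Rinse the cells, apply 6 mL of PBS containing 1 mM DSP, and leave them for 30 minutes at room temperature. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes.

For removing actin, use 400 µL per dish of 6 M guanidine hydrochloride in 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, adding RNase and protease inhibitors. Collect the pellet at 15,000 × g for 10 minutes, save the liquid, and wash five times in 400 µL PBS.

Next, sonicate the pellet in 100 µL of the same mixture made without guanidine. Give it 30 minutes at 37°C with micrococcal nuclease and 2 mM CaCl₂, then 30 minutes at 20,000 × g. Reverse the crosslinks in sample buffer with DTT and run both supernatant and pellet. In human cells, each holds around half the retained YAP1. Stronger bands than in your uncrosslinked dishes will tell you that DSP is helping. It might hold free YAP1 as well, so reserve the word "bound" until you have a mock digest and ChIP-qPCR.

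Should you also want nuclear versus cytoplasmic levels, begin with conventional fractionation, which works in several human and mouse cell types. Experience is mixed across labs, so confirm it by immunofluorescence, and try DSP if stained nuclei yield mostly soluble YAP1.

For the hard-washed pellets, crosslink the other five dishes in each medium and base your comparison on those.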